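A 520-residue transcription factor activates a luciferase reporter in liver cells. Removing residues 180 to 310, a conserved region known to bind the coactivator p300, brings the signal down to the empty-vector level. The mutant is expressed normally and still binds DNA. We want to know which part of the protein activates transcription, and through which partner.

Consider what produces the signal. Roughly, S = B + kEC, where B is background, k is a scale factor, E indicates whether the activating element is present, and C describes how well its surroundings let it work. Empty vector gives B, so retained activity is (mutant − empty vector)/(wild type − empty vector) = EC, taking both as 1 in wild type.

A zero cannot tell you which factor vanished. Removing 131 residues could disable an intact neighbor, and neither expression nor DNA binding measures that. Three experiments follow.

To find E, truncate one isoform progressively from both ends, retaining or supplying DNA binding. An active fragment lacking 180 to 310 shows that region is dispensable.

To disturb C less, cover the interval and both flanks with gapless deletions of 10 to 25 residues. If only a flank is required, and it works alone, assign activation there.

Even small deletions change length, so refill each inactivating gap with equally long scrambled or unrelated sequence, separately for every activity. Recovery suggests spacing, while failure suggests sequence matters.

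Once the required segment lies within the smallest active fragment, compare it with p300's binding site and test several contact mutations.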